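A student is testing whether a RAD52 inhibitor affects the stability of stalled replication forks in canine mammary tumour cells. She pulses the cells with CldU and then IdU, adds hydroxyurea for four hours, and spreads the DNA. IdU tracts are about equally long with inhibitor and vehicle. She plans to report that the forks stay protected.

Repeat the assay with S1 nuclease before reporting protection.

**1. What could equal lengths conceal?**

Resection may remove one nascent strand of a reversed fork while its labelled partner still stains at full length.

**2. How is that exposed?**

Treat permeabilised cells with 20 U/mL S1, or buffer, for 30 minutes at 37°C before spreading. S1 digests the unpaired survivor.

**3. What would support degradation?**

Look for S1-dependent shortening against digested vehicle controls, rescued by the MRE11 inhibitor mirin. Evidence for this effect is limited, so she must establish it in her canine cells.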